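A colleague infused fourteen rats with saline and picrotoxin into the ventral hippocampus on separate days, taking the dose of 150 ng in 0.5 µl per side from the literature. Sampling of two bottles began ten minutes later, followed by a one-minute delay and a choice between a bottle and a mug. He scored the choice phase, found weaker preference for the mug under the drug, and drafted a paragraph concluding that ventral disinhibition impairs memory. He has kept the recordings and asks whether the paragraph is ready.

Choice times come from whatever a rat took in during sampling and whatever state it is in when tested. This infusion can disturb both. Although described as subconvulsive, it can cause seizure-related signs in most rats, even without shock or water restriction, and can reduce sample exploration. Those are leading explanations for his result, so the paragraph must wait.

He should first rescore every recording for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Signs emerge about 5–30 minutes after infusion, just when he was testing. Future rats need watching from infusion onward, and any signs call for piloting lower doses. Even 100 ng may be too much, and only electrophysiology can exclude nonconvulsive seizures.

Before reanalysing, he should fix his exclusions, including convulsions and under 5 seconds of exploration in either phase. He should report signs for all infused rats and ask whether the deficit tracks the milder signs that survive exclusion.

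Next, he should compare sample exploration and line crossings between treatments, since hyperactivity may take rats away from the bottles. About 30 seconds suggests adequate exposure, but reaching it does not cancel a treatment difference.

He can then compare (novel − familiar)/(novel + familiar) directly between treatments, test the treatment-by-object interaction on raw times, and examine each object. More time at the bottle suggests forgetting, whereas less at the mug may reflect altered novelty processing or salience.

Counterbalanced muscimol sessions would show whether the region is needed. A one-minute delay does not guarantee hippocampal independence, as dorsal inactivation can impair performance. If only ventral disinhibition impairs it while ventral inactivation does not, connected regions may be disrupted.

Reports from different laboratories conflict, and seizures are not proven to cause the deficit, so his own recordings must guide him. Unless the effect persists without signs or reduced sampling, he should write "impaired novelty preference" and name both confounds.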